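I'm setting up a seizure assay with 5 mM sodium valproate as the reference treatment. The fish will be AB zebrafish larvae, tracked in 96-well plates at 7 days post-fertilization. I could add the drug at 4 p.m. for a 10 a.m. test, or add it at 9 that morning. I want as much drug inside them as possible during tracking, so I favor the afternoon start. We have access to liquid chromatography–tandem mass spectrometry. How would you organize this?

The drug in a larva at testing is whatever has entered minus whatever has been lost. In 6–7-day-old AB larvae in 5 mM valproate, that balance reaches a few percent of the bath concentration after an hour, then drops by about two-thirds by 18 hours. Your afternoon start would therefore give the lower level. Results vary among laboratories, so confirm this first.

1. Soak three pools of six larvae for each duration, at 28.5 °C in darkness, finishing together.
2. Rinse for 15 seconds in 1% bovine serum albumin, then wash every pool thoroughly and identically. Include larvae dipped and washed immediately to reveal surface drug.
3. Quantify against standards made in larval extract. Record final bath concentration, pH and larval health.
4. Test seizure-like movement after both soaks. Include valproate-only wells, because overnight treatment also reduces normal swimming.

If surface drug is substantial, improve the wash and repeat. If the bath drifts or larvae sicken, try buffering, renewal or a lower dose, and repeat. Otherwise, keep the afternoon start if levels hold or rise, and dose at 9 a.m. if they fall.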